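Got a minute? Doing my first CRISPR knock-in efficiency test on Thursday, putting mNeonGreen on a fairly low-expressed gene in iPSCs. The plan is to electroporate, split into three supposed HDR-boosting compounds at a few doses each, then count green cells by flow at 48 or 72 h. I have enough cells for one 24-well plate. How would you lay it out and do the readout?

I'd run three compounds at three doses in duplicate (18 wells), three vehicle wells with the full editing mix, and one well each of mock electroporation, donor without guide, and a proven knock-in if you have one. Try a third of, one times and three times each recommended dose, with matched DMSO. Pool the edited cells before splitting, seed roughly 100,000 per well with ROCK inhibitor, and remove the compounds after 24 hours.

Read at 72 hours, when the cells have recovered and the tag has accumulated. Dissociate with Accutase, add a far-red viability dye, and aim for at least 20,000 live singlets. Plot mNeonGreen against a neighbouring channel such as PE, so dim positives stand off the autofluorescence diagonal. Record viable yield too, since HDR enhancers can be toxic.

With a dim tag, compound fluorescence or stress can pass for editing. I'd therefore give up one top-dose replicate per compound for mock cells treated at that dose, and check your gates against those. If they match the vehicle mock, one gate will do. If one shifts, gate that top dose on its own mock. Background can rise with dose, so treat small gains at that compound's lower doses as unresolved until each has a matched mock.

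Replate some of each well and read again around day seven, when compound and any plasmid donor background have faded. Freeze pellets as well, so you can confirm insertion by junction PCR, or quantify by ddPCR if the tag is too dim. Repeat the winner in an independent electroporation.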